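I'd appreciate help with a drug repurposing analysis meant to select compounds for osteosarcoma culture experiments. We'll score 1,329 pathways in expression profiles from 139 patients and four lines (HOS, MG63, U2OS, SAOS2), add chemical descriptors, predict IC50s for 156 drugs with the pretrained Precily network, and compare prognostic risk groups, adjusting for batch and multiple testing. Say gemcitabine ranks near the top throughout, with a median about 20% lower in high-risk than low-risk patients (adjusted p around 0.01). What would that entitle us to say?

Precily learns from drug screens in cancer cell lines, combining pathway scores with chemical descriptors to estimate an IC50. Much of the variation in those screens lies between drugs, so a compound that kills most lines at low concentration will rank highly for almost any profile. Differences between patients for one drug come from their pathway scores, and describe how cultured cells with similar expression might respond.

Could gemcitabine's rank be merely a product of the model? That would be a serious possibility for an unfamiliar compound with no plausible mechanism. Gemcitabine, however, is a well-characterised nucleoside analogue that inhibits DNA synthesis in many dividing cell lines at submicromolar concentrations, and it is already used with docetaxel in relapsed osteosarcoma, with modest benefit. The predicted values could be several-fold off without making it a poor choice for culture, where you will measure its potency directly.

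You would therefore be entitled to say that gemcitabine is predicted to be among the most potent of the 156 drugs in these tumours and lines, and that its median predicted IC50 is about 20% lower in high-risk patients after adjustment. That is a sound reason to shortlist it.

The group difference is modest. The p value supports a shift in the predictions, but does not establish that high-risk patients would benefit more. A 20% shift is also within ordinary variation between IC50 assays, so four lines cannot be expected to confirm it.

Take gemcitabine forward in HOS, MG63, U2OS and SAOS2, using a broad series, roughly 0.1 nM to 10 μM for 72 hours, with vehicle controls and independent repeats. Growth inhibition is likely, and the curves will tell you how potent it is in each line.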